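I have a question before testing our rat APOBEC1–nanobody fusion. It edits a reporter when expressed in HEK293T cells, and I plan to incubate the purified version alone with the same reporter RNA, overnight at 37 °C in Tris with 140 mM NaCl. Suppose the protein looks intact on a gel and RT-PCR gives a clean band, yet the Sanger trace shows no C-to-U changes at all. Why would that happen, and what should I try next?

The 140 mM NaCl is what catches my eye. Purified rat APOBEC1 fusions without cofactors can lose all Sanger-detectable editing at roughly half that concentration, and cooling to 25 °C can do the same. Activity in cells doesn't guarantee activity in physiological buffer.

The reason is unsettled. Salt might weaken binding to RNA, or the enzyme might be so feeble that a modest slowdown hides its product. The evidence also covers just one construct and one RNA, and results are mixed across labs, so test whether salt explains your case.

Combine 1.2 µM fusion, 0.1 µM RNA and 2 U/µL RNase inhibitor. Incubate duplicates overnight at 37 °C with 20, 75 and 150 mM NaCl, counting what the stock brings in. Add a 20 mM pair at 25 °C and a no-enzyme control, then sequence as planned. A flat trace won't establish that salt or cold stops the enzyme completely.

If the warm, low-salt pair edits, your protein works and you should adopt that condition. If it is blank too, troubleshoot the protein, RNA and primers.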